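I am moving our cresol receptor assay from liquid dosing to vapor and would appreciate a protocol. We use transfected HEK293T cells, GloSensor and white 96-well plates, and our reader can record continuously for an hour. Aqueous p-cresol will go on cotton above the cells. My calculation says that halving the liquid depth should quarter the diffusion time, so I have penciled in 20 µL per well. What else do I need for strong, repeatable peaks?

Minimizing the liquid is the usual instinct, but your calculation leaves out how well cells and reporter function under so little medium. Expect 20 µL to deliver only around a third of the response you would get with 50 µL.

1. Incubate the cells with 4% GloSensor reagent in CO2-independent medium at 37 °C for two hours.
2. Make sure each well contains 50 µL. This matters most, as uneven filling can look like a receptor effect.
3. Lodge a 7 mm cotton ball above the medium, and let the plate settle in the reader for 20 minutes.
4. Wet the cotton with 150 µL of 100 µM cresol, and record every five seconds for an hour.
5. Put forskolin on the cotton in a few controls. It is nonvolatile, so a response points to dripping.

The recommendation comes from a single setup, and more medium might work better. Try neighboring volumes at 10 µL intervals on three separate days, keeping the cotton clear and subtracting unstimulated wells filled to the same level.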